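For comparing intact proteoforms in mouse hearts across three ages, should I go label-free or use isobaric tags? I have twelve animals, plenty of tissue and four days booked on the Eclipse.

I'd go label-free. Twelve hearts fit comfortably into four days, whereas iodoTMT misses cysteine-free proteoforms and needs bridged sets, and amine tags can label intact proteins unevenly.

1. Extract in age-balanced batches with protease and phosphatase inhibitors, using the same ventricular region.
2. Spend half a day optimizing on a pooled sample, starting with 0.5 to 1 µg on C4 or PLRP-S, a 90-minute gradient and 120,000 resolution for proteins under 30 kDa.
3. Run randomized duplicates, with the pool every sixth injection. Allow about three days, including blanks.
4. Quantify deconvolved MS1 intensities, averaging duplicates so each animal counts once.

Tags become worthwhile if you need extensive fractionation. With four animals per age, also express each proteoform as a fraction of its protein's total, which is usually more precise.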